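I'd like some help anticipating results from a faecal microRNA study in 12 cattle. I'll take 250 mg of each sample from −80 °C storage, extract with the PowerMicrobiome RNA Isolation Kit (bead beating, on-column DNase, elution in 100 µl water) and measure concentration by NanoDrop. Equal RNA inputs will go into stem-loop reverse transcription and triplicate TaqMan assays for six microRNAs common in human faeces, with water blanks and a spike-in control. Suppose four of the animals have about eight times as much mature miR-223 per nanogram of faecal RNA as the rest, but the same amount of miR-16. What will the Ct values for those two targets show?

With equal RNA inputs, eight times as much mature miR-223 should yield about eight times as much cDNA. Each efficient PCR cycle doubles the product, so that corresponds to three cycles.

Genomic DNA surviving extraction could in principle add background and compress the difference. However, the stem-loop primer recognizes the 3′ end of the mature microRNA and adds the sequence used by the reverse PCR primer. Genomic DNA lacks that joined structure, and the on-column DNase reduces it further. To shrink the gap by even half a cycle, DNA would have to give about half as much signal as the microRNA in the lower group, which is implausible with this chemistry. A control without reverse transcriptase would confirm this, whereas water blanks would not.

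Faecal inhibitors or NanoDrop errors could also shift individual samples. The kit removes inhibitors, the spike-in should reveal substantial remaining inhibition, and a loading error would move both targets together. Most of the measured RNA will be microbial, which may make Ct values fairly late, but the stated difference is already per nanogram of total RNA. Provided both groups amplify comfortably above the detection limit, the gap should be preserved.

The four animals should therefore show miR-223 Ct values about three cycles lower than the other eight, or about 3.2 cycles lower at 90% efficiency, while miR-16 Ct values should be about the same in both groups. For illustration only, miR-223 might read 29 in the four and 32 in the rest. Normalizing to miR-16 gives a ΔΔCt of about −3, corresponding to the eightfold difference.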